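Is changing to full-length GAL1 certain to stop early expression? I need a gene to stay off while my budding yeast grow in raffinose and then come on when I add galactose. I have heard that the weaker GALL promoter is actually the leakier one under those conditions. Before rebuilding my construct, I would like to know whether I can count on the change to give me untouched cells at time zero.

It is the right change, but it does not guarantee that every cell is untouched.

GALL does leak more in raffinose, even though GAL1 is around 50 times stronger once induced. That holds for single-copy fluorescent reporters at URA3 in W303. For another strain, truncation or copy number, check before relying on it. Use a fluorescent protein without a degron in your own pre-induction medium, subtract the signal of reporter-free cells, and express the result relative to fully induced GAL1. Testing in glucose or with a destabilized reporter will hide the difference.

Even a very low reading cannot exclude occasional events. If your protein does something permanent, count affected cells after raffinose growth, and again in a culture left uninduced until the experiment ends. If there are too many, a shorter stay in raffinose is the first thing to try, followed by an additional control on the protein. Neither is a promise of zero background.

Rebuild with one integrated copy of GAL1, keep the strain on glucose, and use raffinose only just ahead of induction.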